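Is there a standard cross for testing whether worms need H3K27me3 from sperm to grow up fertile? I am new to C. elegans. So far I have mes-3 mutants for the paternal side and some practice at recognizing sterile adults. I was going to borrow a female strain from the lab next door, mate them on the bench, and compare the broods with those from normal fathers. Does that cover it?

The choice of female could decide your answer. The effect is reported to require a mother who is heterozygous for mes-3 and homozygous for temperature-sensitive fem-2. A borrowed strain such as fog-2 prevents selfing but may lose that sensitization.

Get both parents from a 15 °C stock of mes-3(bn35)/hT2-GFP; fem-2(b245ts). Start one generation early by placing L4 hermaphrodites at 24 °C. Their GFP-positive daughters are your females, provided unmated ones give no progeny. For fathers, use GFP-negative males reared at 15 °C, with GFP-positive brothers as the marked-sperm control. Do the mating and all subsequent rearing at 15 °C. Count sterile adult hermaphrodites, keeping homozygotes and heterozygotes separate, on at least three independent occasions.

Expect few sterile controls and a sterile majority from unmarked sperm, even among heterozygotes. If another setup gives fertile broods, question its mothers and temperatures before invoking zygotic rescue.

Nobody knows why this background matters, and comparative evidence is lacking, so test changes singly beside the working cross. Report your conditions, and don't extend the result to wild-type worms.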